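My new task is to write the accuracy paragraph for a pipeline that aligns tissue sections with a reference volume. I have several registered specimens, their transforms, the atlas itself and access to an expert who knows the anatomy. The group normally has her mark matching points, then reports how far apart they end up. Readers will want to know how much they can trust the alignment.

What would that number be if the pipeline were perfect? It would still be as large as her mistakes, and those can outweigh a good algorithm's severalfold. There is little evidence on how typical that is, so I should measure it here. A second marking session would only tell me whether she is consistent.

I need known truth, which I can get by sectioning the atlas digitally at our angle and spacing, adding realistic rotations, shifts, warps and contrast changes, and recording the true mapping G. The pipeline then estimates T under its normal settings. Working blind on the unregistered stack, she chooses a section and a point h for each of about 20 landmarks a, whose true positions s I know.

My paragraph will give her error as |G(h) − a|, the pipeline's as |T(s) − G(s)| and their combination as |T(h) − a|. Real specimens supply only the last, and I'll say so. I won't subtract her simulated error from them, because the conditions differ and the remainder is noisy. I'll also explain that undamaged atlas slices make the pipeline's job easier.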